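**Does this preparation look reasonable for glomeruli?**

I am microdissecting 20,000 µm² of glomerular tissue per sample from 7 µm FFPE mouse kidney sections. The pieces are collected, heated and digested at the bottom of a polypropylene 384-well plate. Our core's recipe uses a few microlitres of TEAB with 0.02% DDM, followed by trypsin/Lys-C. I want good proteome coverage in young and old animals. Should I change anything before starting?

Your recipe is a sensible one, and I would keep the DDM.

That detergent can become a liability when fixed tissue is processed in droplets hanging from a Teflon chip. There, the liquid meets very little adsorbing surface, and plain 25 mm TEAB tends to yield more identifications than buffer with any DDM added. Reports differ even for that format, so anyone adopting it should compare matched samples with and without detergent.

Your samples sit in polypropylene wells throughout. Plastic can take up a substantial share of such a small protein load, and DDM limits that loss. Removing it could cost you coverage.

Go ahead with the core's protocol. Confirm that each piece has reached the bottom of its well, seal the plate tightly for heating, and spin down condensation before adding enzyme. Spread young and old animals across the plate and randomise injection order. Include reagent and empty-membrane blanks, and run a few spare glomerular samples first to check depth, reproducibility and missed cleavages.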